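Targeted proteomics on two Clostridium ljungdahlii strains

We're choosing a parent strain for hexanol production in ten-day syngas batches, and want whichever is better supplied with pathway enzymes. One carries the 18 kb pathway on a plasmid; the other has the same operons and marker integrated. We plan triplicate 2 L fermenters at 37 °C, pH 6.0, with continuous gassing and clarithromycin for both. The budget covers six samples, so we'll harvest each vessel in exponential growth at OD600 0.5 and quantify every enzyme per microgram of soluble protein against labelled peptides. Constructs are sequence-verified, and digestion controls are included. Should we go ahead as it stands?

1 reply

Three vessels per strain with labelled peptides should resolve a twofold difference, and a multicopy plasmid could easily start several times ahead of a single integrated copy. Normalising to soluble protein is fair too. Even if the pathway made up a tenth of the total in one strain, it would barely distort a difference that large.

I wondered about clarithromycin surviving ten warm days, but it is fairly acid-stable, pH 6.0 is mild, and gassing will not strip it. Outright plasmid loss also has limited room to act. Going from OD 0.5 to a final density of perhaps 2 to 4 takes only two or three doublings. Even losing five percent per generation would leave about 85 percent of cells carrying it, which would not erase a severalfold lead.

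The timing is harder to dismiss. With doubling times of roughly eight to twelve hours, you will probably reach OD 0.5 within two days. That leaves eight days, mostly of slow or no growth, when this organism tends to make much of its alcohol. Enzyme supply then depends on continued synthesis against turnover. For illustration, a protein with a two-day half-life falls fourfold in four days unless replaced, which is as large as the copy-number advantage you might measure. Identical operons do not guarantee identical replacement rates, because an acetogen has very little spare ATP, and the more heavily burdened strain may lose synthetic capacity or viability sooner. Plasmid copy number can also shift once growth stops. Your early harvest could therefore give a precise ranking that does not hold through most of production.

I would keep the six fermenters and six analyses, but move the harvest to about day six or seven for both strains, and choose the parent on that result. A reversal is only a risk, and the plasmid strain may well still win. I am quite sure, though, that the later sample is the better basis for a ten-day process.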